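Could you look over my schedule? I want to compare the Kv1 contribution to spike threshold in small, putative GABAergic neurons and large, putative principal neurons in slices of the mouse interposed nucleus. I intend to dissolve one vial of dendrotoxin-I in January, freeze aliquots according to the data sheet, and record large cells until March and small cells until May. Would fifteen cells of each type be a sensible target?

Interleave the two cell types, and finish with each batch of toxin within about four weeks of dissolving it. That is a practical limit rather than a measured shelf life, but it matters more than your cell count. Frozen dendrotoxin appears to lose strength over weeks in this preparation, even when the data sheet is followed.

Threshold normally falls by an average of about 4 mV in the large cells and only 1.5 mV in the small ones. Your schedule pairs the smallest effect with the oldest stock, so you could wrongly call the small cells insensitive, however many you record.

Block fast synaptic transmission and apply 100 nM for about ten minutes. Inject steady current to return the interspike voltage to baseline, then compare averages of at least 50 spikes before and during toxin in each cell. Log the stock's age every time.

If you overrun, withhold judgment on any null until a positive control or a fresh repeat supports it. Order enough vials now to dissolve one for each month of recording.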